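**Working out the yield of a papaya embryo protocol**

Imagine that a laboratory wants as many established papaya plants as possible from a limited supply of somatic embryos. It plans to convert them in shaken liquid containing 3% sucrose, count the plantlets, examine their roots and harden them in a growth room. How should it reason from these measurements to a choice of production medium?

An established plant has passed two hurdles, conversion and hardening. For a fixed amount of starting tissue, therefore:

Established plants per flask = plantlets formed × fraction surviving hardening.

Counting plantlets measures only the first term. It is tempting to leave the second to a rooting passage and good aftercare, but the conversion medium can affect both.

In black pepper it does. Embryos converted in liquid with 3% sucrose form weak taproots, and about half the plants die even after a rooting passage. With 3% glucose, more embryos convert, the plantlets are less glassy, their taproots are thick and branching, and nearly all survive direct potting. Starting osmolarity alone does not explain those roots, since fructose and sorbitol at the same molarity do not reproduce them. Faster uptake and effects on auxin transport are a possible explanation.

Whether papaya shares this response is an open question, so its medium should be chosen by a comparison that captures both terms.

1. Keep multiplication on its existing medium. A good conversion sugar need not suit that stage, and pepper embryos barely multiply in 3% glucose.
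2. Split one embryo batch between 3% glucose and 3% sucrose, using equal tissue weights, so that embryo quality is matched.
3. Use at least three flasks per sugar, because plantlets sharing a flask are not independent replicates.
4. At 30 days, count plantlets and score their roots and glassiness.
5. Pot both groups directly and harden them side by side, so that an extra passage cannot be mistaken for a sugar effect.
6. Count survivors and average the established plants per flask for each sugar. Poor results from both point to embryo quality or hardening as the next things to examine.

A response like pepper's will appear as thicker roots and more survivors in the glucose group. Move papaya production to glucose if it establishes more plants per flask, and otherwise retain sucrose.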